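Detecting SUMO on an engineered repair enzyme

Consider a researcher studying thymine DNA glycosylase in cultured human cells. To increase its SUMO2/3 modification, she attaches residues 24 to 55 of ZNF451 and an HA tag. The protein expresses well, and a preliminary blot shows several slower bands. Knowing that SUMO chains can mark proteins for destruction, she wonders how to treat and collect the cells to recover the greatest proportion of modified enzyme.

The best starting condition is a culture with no proteasome inhibitor. Although MG132 is a familiar way to rescue unstable conjugates, it can lower the modification produced by a fused ZNF451 module. The probable cause is competition for SUMO2/3, which piles up on other proteins when they cannot be cleared. A module that requires two SUMOs, one as donor and one bound to the back of the E2, may feel this shortage keenly.

The experiment begins with 24 to 48 hours of expression of four constructs: the fusion, the unfused enzyme, a noncleavable linear enzyme-SUMO2 standard and an inactive fusion. The last must carry mutations in both of the module's SUMO-interacting motifs. Losing just one can nearly silence the module in a test tube while leaving meaningful activity in a cell. A companion well receives the E1 inhibitor ML792 (5 µM, four hours), which should eliminate bands that are true conjugates.

Cells are disrupted in cold Tris-buffered saline with 20 mM N-ethylmaleimide, protease inhibitors, 5 mM EDTA, 0.1% SDS and 1% Triton X-100. HA immunoprecipitation then exposes modification that whole lysates may obscure. After blotting, the SUMO2/3 intensity divided by the HA intensity gives R. Expressed relative to the standard's R, this approximates the proportion modified, though it overcounts molecules bearing several SUMOs.

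Degradation deserves its own experiment, because the evidence against MG132 is slender and reports conflict. Some substrates may really accumulate with it. To find out, compare vehicle, MG132, cycloheximide and the combination, giving cycloheximide at 30 µg/mL with a 30-minute head start. Follow R, total fusion, ubiquitin conjugates and unconjugated SUMO2/3, taking care that small proteins stay on the gel. A joint decline in R and free SUMO without a change in total fusion points toward depletion, once the pellet has been checked for insoluble conjugates. The inhibitor belongs in the routine protocol only when it measurably raises the signal.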